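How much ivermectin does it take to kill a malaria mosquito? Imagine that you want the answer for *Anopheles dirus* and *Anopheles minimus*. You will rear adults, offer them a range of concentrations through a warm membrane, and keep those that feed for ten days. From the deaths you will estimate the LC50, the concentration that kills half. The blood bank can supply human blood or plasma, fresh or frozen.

Your most important decision is what to order, and you should order fresh whole blood.

Frozen blood fails in plain sight. Expect fewer than one *An. dirus* in five to feed, and scarcely any *An. minimus*. Plasma is more deceptive. The mosquitoes drink it readily and survive normally when it holds no drug. Add ivermectin, however, and it kills fewer *An. dirus* than blood does at about 7 to 11 nanomolar, and more *An. minimus* at about 1.3 to 2. Why the direction flips remains an open question. What follows from it is clear: drug-free controls cannot catch the error, and one species' correction must never be applied to another.

Let's walk through the assay. Newly emerged adults get 5% multivitamin syrup with 5% sucrose for 48 hours, and only 10% sucrose afterwards. That early syrup may help control survival, though you can omit it if survival is already good. Just don't continue it up to the fast, or your *An. dirus* LC50 will come out some 70% higher.

Next, take your DMSO stock and dilute it in human AB-positive plasma, in amber glass, to a hundred times each target. One volume of that goes into 99 volumes of fresh blood. Feed those meals alongside drug-free ones, count deaths through day ten, and fit your curve.

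What if a later project forces you to store samples? Begin by trying plasma frozen at collection, with fresh compatible red cells added to a hematocrit of 0.45. That leaves 55% of the plasma concentration in the meal. It has yet to be shown equivalent, so in each species you would split a cohort between it and fresh blood, match final concentrations near the LC50, include undosed controls, and run three ten-day replicates. Without that calibration in hand, write "fresh whole blood" on the order form.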